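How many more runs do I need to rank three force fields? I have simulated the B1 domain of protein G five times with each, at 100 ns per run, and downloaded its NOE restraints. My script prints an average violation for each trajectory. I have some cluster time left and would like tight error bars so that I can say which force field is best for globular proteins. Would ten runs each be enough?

Spend that time on other proteins. More runs sharpen your answer for protein G, while leaving you ignorant of how much it changes between proteins. Aim for dozens of varied, ligand-free monomers, with three runs each per force field.

Change your script too. A contact made in only some runs can still explain an NOE, so per-trajectory scores are mainly useful for spotting instability. Concatenate the equilibrated replicates and compute R = ⟨r^−6⟩^(−1/6), which suits windows much longer than tumbling. Average max(0, R − bound) over the entire restraint list.

Look at where the biggest violations fall. Related force fields may differ by mere hundredths of an ångström, so one misassigned residue can tip the order. Evidence for that scale is limited to short simulations, so check your own differences with and without any justified reassignment, applied to all three.

Add hydrogen bonds, J-couplings, surface areas and radius of gyration. For pooled scores, fit the mixed model `score ~ forcefield + (1|protein)`, adding nested replicates for per-run metrics. Follow a likelihood-ratio test with FDR-controlled pairwise comparisons, then refit without each protein and replicate. If the metrics favor different force fields, report that.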